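Two levers face a rat, and only one delivers nicotine. Some animals press both freely during initial training and single out the right one only later, when doses require more work. Dismissing them at the first assessment records delayed learning as no learning, a hazard whenever the quickest performers set the cutoff.

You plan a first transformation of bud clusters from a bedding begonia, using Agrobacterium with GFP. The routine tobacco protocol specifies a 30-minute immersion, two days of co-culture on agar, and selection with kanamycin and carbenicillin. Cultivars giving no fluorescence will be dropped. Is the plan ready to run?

Untried material gets one chance on another species' clock, so a lag would be indistinguishable from failure.

| Rats | Begonia plan |
|---|---|
| Early learners | Tobacco |
| End of initial training | End of co-culture |
| Late learners dismissed | Usable cultivars possibly dropped |

The rats also receive a harder task, whereas the clusters may just need longer contact. Any error from stopping early would understate their transformability.

The plan needs a pilot. Impatiens walleriana bud clusters yield almost nothing after two or three days but transform well after six or seven, with nearly dry paper restraining the bacteria for up to ten. Why they need longer is unknown, and begonia may not. Test three, five, six, seven and nine days alongside your two, using forty clusters each. Replace the agar with filter paper and about 40 µL of inoculation medium per dish. Score GFP at a common time after inoculation, and choose the shortest duration with near-maximal expression and healthy regeneration.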